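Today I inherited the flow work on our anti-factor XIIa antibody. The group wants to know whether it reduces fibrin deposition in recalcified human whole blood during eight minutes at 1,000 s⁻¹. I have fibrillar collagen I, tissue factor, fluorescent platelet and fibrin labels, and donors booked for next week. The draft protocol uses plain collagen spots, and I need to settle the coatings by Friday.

Plain collagen looks sensible because tissue factor (TF) ought to bypass factor XIIa. But it makes so little fibrin in eight minutes that even a good antibody would have little to remove. Fibrin on immobilised TF can still depend partly on factor XIIa, giving a larger absolute drop. Collagen plus TF will therefore be my primary readout.

1. I will coat paired 2 µL spots of collagen at 50 µg/mL, rinse after an hour, overlay the downstream spot with about 500 pM TF, and block.
2. I will titrate TF with vehicle and corn trypsin inhibitor (CTI). More TF brings fibrin forward, and I want vehicle fibrin accumulating mostly between minutes four and eight.
3. Every donor will supply five conditions: vehicle, antibody, CTI at 40 µg/mL added at collection, inactivated factor VIIa at 1 µM, and both reference blockers together.
4. Just before the chamber, I will mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.
5. I will image both labels every two minutes, threshold fibrin above the platelet-bound fibrinogen signal, and note when it first appears.
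6. For each donor and spot, I will calculate Δ = vehicle coverage − inhibited coverage, followed by Δ(with TF) − Δ(without TF). I will show baselines and skip percentages wherever vehicle coverage is near background.

TF should speed fibrin up, inactivated factor VIIa should suppress it, and the combined blockers should beat either alone. If CTI has no effect, I must adjust TF before judging the antibody. A drop on the TF spot is not in itself evidence of off-target activity.

Support for this design is limited and other labs report mixed results, so my CTI runs must confirm it here. I won't assume it extends to venous shear, soluble TF, denser TF coatings or static plasma.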